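Mouse fibroblasts immortalised with the viral protein large T are often listed as having no working p53, a regulator of damage responses. Expose their chromosome ends for days, though, and p53's target genes switch on. The protein is merely restrained, and strong signalling probably activates enough of it.

Fly transgenes that supposedly stay silent without their activator can also surprise. Several that encode Wnt signals kill injected animals anyway, probably because a trickle of such potent products disrupts development. In each case, suppression is mistaken for absence, and the circumstances make the remainder count.

Exercise.

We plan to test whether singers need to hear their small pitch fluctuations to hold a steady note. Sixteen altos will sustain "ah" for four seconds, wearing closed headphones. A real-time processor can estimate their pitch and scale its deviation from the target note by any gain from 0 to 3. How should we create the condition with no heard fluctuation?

Solution. The obvious choice, gain 0, suppresses a signal that still enters the system. The processor corresponds to large T or the silent promoter, and the singer's fine pitch sensitivity could give a small remainder a large influence. Unchanged steadiness would then be misread as independence from hearing.

This is a suspicion for pitch, but it has a close precedent. When Audapter scales vowel formants, gain 0 can leave about half the measured deviation even though magnification is accurate, probably because tracking and filtering errors rival the small deviations being removed.

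Pilot gain 0 while recording microphone and headphone signals. Track pitch independently offline, convert it to cents from the target, and divide mean absolute heard deviation by mean absolute sung deviation over matching windows, including note onset. Gain 1 should give about 1. Choose the setting from these recordings, and call the condition partial attenuation unless heard deviation proves negligible.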